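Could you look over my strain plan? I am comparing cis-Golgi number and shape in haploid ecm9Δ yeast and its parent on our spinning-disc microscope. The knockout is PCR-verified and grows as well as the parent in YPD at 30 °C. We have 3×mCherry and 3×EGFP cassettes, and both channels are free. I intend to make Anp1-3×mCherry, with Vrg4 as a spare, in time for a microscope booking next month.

Tag Yol107w at its C-terminus with 3×EGFP instead, since both backgrounds tolerate that fusion. Despite its healthy growth, ecm9Δ may yield no strain with tagged Anp1 or Mnn9, probably because the tag further burdens mannosylation. Its Golgi is also depleted of these enzymes, so even a small, tolerated tag could make cisternae seem to vanish. Vrg4 supplies their GDP-mannose and is no independent spare.

Transform parent and knockout together, with SEC7 tagging as a positive control. If only your candidate fails, and only in the knockout, change markers. Distrust rare survivors, which may carry suppressors or shortened tags.

Use your Anp1-3×mCherry construct in the parent to check that Yol107w labels the cis compartment, because that is not yet established. In both strains, compare it with the late-Golgi marker Sec7-3×mCherry and measure whole-cell and punctate signal before scoring number or shape. Put ECM9 back to see whether any difference disappears.

The evidence covers just one strain background, so keep these controls. A red Yol107w fusion would need its own brightness, tolerance and localization checks.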